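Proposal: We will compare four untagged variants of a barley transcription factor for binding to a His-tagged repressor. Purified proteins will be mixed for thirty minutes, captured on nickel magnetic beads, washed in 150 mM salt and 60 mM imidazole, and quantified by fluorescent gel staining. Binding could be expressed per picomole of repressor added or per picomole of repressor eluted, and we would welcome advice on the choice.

Review: The second option uses a reference measured after the interaction has had a chance to affect it. Such a reference can carry a biological difference of its own, which division then writes into the result. Virologists meet this when they scale cell entry to a control envelope. Some cell lines resist the control, probably by blocking only its route, and every other envelope looks better there than it is.

Your equivalent is the eluted repressor. On cobalt beads with stringent imidazole washes, a binding partner can raise the recovery of a tagged protein. The evidence is narrow, so for your nickel beads this is only a suspicion. If it holds, weak variants will get smaller denominators, and you could dismiss a residue that matters.

Please use the amount added, and keep it identical throughout, along with bead volume, washes and fraction loaded. At each of several doses, subtract the factor recovered without repressor, then divide bound variant by bound wild type. Add a repressor-only sample and report eluted repressor in its own panel. If it changes consistently with dose or variant, it cannot be a loading control. Your second option becomes acceptable only if independent replicates match the repressor-only sample within random scatter.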